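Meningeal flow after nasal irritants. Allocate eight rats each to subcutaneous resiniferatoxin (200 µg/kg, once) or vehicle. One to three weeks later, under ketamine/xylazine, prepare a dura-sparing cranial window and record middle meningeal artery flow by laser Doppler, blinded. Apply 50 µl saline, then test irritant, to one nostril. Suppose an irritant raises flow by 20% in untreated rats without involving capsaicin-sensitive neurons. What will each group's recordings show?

Let's start with what the pretreatment removes. Resiniferatoxin at this dose produces a lasting loss of function in TRPV1-expressing sensory neurons, including the trigeminal fibres that release CGRP onto dural vessels. We have stipulated that our irritant works without those neurons, so its pathway should survive. For the groups to differ, the treatment would have to change something else.

Could it damage the vessels themselves? Some arterial smooth muscle expresses TRPV1, and a systemic dose causes acute cardiovascular and temperature disturbances, so we should consider it. However, we record one to three weeks later, well after those effects have subsided. To erase our response, the treatment would have to leave the artery largely unable to dilate. Losing sensory fibres leaves the endothelium and smooth muscle in place, and even a lasting loss of vascular TRPV1 would mainly remove a constrictor mechanism. A substantial general failure of dilation is therefore unlikely.

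We might also wonder about the baseline, since laser Doppler gives us relative flux and we express the response as a percentage. If losing tonic CGRP release lowered resting flow, the same absolute rise would look larger. But even a 10% lower baseline would only turn 20% into about 22%, and CGRP contributes little to resting tone. Both groups share the anaesthetic and the window, so those give us no particular reason to expect a difference.

So we expect little or no change after saline, followed by a rise of about 20% after the irritant in both vehicle and resiniferatoxin rats, with similar time courses. A lost capsaicin eye-wipe response would confirm that desensitisation worked, and we would then read the preserved rise as independent of capsaicin-sensitive neurons.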